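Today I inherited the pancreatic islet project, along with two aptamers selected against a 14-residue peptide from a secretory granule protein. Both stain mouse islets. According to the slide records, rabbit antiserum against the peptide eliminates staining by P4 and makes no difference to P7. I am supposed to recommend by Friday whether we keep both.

Ordinarily P7 would be called off-target, but that assumes the antibodies cover all fourteen residues, which can hold two epitopes. I will capture the antibodies on protein A beads, load half with peptide, wash, add aptamer, wash again, and measure retained copies by qPCR. A high ratio of copies with peptide to copies without, for P7 but not P4, would support a second epitope. I will also check that a 50-fold molar excess of soluble target dims P7's staining while sparing an unrelated aptamer's. Until then, P7 stays undecided.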